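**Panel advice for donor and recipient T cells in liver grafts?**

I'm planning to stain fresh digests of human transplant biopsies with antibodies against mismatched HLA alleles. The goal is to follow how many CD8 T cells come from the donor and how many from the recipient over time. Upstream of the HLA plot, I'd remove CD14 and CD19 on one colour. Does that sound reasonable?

Use a separate colour for CD14. Human liver contains authentic CD8 T cells that display it and produce cytokines vigorously, so your gate would erase them before you assigned their origin. Their share varies between livers, and you cannot assume donor and recipient populations lose equally.

Gate tightly on live, lymphocyte-sized CD3+CD8+ singlets, split by HLA, and then inspect CD14. Different groups get different frequencies, so check both populations in your earliest biopsies. Keep the CD14-positive cells in both the donor and recipient tallies.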